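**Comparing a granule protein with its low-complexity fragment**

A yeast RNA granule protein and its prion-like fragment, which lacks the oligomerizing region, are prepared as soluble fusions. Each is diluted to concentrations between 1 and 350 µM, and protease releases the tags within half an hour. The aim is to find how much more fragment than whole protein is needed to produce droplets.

Seal the samples upon adding protease, hold the temperature constant, and compare both proteins at one time, at least 12 hours later. Weakly interacting fragments can remain clear for 10–12 hours after complete cleavage, even at concentrations that eventually condense. Clear wells at one or two hours therefore place no bound on the threshold. This timing is known from one construct family, so check again at 24 hours and continue if droplets appear at lower concentrations. Report apparent thresholds, bracketed by clear and droplet-containing samples, with the incubation conditions.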